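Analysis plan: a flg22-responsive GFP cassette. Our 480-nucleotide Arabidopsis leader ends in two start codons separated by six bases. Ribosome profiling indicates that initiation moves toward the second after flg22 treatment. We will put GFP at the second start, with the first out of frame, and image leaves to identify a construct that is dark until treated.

The lead candidate will combine a strengthened first start with a spacer. A frameshift cannot stop resting ribosomes from scanning through to GFP, and either addition alone may still leak. Elicited bypass can survive both changes.

We will retain the entire leader and place an adenine-rich consensus, with a purine at −3, immediately before the first start. Five histidine codons and one extra base will bring the gap to 6 + 15 + 1 = 22 bases, which is not divisible by three. The junction must contain no new start and no decoy-frame stop before GFP.

Frameshift-only, context-only and spacer-only versions will accompany the candidate under mock and flg22 treatment, with in-frame counterparts as positive controls. Success requires negligible resting GFP by both imaging and immunoblot, followed by a rise in protein without a rise in mRNA.

Support for this design is largely qualitative and comes from one leader. If background persists or induction is poor, we will vary the spacer in steps of three and adjust context strength.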